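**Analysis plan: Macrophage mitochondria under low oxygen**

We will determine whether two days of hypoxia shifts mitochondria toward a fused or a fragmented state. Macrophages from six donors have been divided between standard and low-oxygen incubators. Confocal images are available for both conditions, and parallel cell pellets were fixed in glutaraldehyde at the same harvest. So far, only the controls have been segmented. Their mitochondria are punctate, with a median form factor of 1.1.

The control value of 1.1 is almost at the geometric minimum of 1. From there, either elongation or budding during fission could increase form factor, so we will assign direction from independently measured size.

**Primary outcome.** The pellets will be sectioned for transmission electron microscopy. A blinded analyst will record maximum Feret diameter, the longest span across a profile, for an initial 150 mitochondria per condition, drawn evenly from the donors. We will compare paired donor means and full distributions, because sectioning angle affects each profile.

**Secondary outcome.** We will compute confocal form factor as perimeter²/(4π × area) and review high-scoring objects for buds, clusters and tubules. Aspect ratio will not count as confirmation, since all three can increase it.

**Decision rules.** Increased form factor with smaller profiles will be reported as consistent with fragmentation. An increase with longer profiles and continuous tubules will support elongation. If size is inconclusive, we will report reduced circularity only.

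**Scope.** Budding can only be inferred from fixed samples. Confirming it, or estimating fission rates, would require live imaging.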